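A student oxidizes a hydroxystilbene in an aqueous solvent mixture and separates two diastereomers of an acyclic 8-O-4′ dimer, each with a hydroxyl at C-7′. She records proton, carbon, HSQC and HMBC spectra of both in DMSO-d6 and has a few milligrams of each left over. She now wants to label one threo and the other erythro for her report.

Assign the pair from the C-7′ and C-8′ shifts, then check the answer in acetone-d6.

**1. How should she compare the carbons?**

She should locate both by HSQC and HMBC, using spectra recorded under identical conditions. The isomer with both carbons further downfield, typically by 0.5–1 ppm, is provisionally threo. Published shifts are useful only if they were measured in the same solvent.

**2. Why can she not simply read the H-7′/H-8′ coupling?**

The neolignan rule of 7–9 Hz for threo and 3–4 Hz for erythro comes mainly from chloroform spectra. In DMSO-d6, both of these isomers give a little over 6 Hz, so erythro easily passes for threo. Averaging by bond rotation is the likely, though unproven, cause. ROE correlations do not separate them either.

**3. What should the second solvent show?**

In acetone-d6, the H-8′ doublet should be split by about 7.0 Hz for threo and 5.8 Hz for erythro. This check rests on few examples, so her labels stay tentative unless the larger coupling belongs to the isomer with the downfield carbons.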